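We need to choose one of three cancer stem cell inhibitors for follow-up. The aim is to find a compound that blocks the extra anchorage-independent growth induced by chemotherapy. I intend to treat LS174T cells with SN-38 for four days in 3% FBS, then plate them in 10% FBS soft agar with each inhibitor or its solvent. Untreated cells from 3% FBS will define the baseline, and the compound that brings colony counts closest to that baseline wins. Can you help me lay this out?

First establish that there is extra growth to block. Your baseline may sit far below what the parental line can do. Untreated LS174T cells form colonies after culture in 10% FBS, yet seem to form few after roughly five days in 3%, despite full serum in the agar. That dependence rests on informal observation, so check it in your own stock. If it holds, SN-38 may just be preserving ordinary growth, and your winner could be an inhibitor of that ordinary growth.

1. Prepare untreated cells in 10% FBS alongside your untreated and SN-38 cultures in 3%. The first shows normal ability, and the 3% pair shows what SN-38 does under your treatment conditions.
2. Harvest all three by one procedure. Plate 5,000 viable cells per well in 96-well plates, with 10% FBS in both agar layers.
3. Confirm that the untreated 10% cells reliably form colonies in 10 to 20 days. If they don't, sort out the assay before testing compounds.
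4. Compare the untreated cultures in agar. Colonies on plastic can't substitute, because growth on plastic and in agar can move in opposite directions.
5. If the untreated counts are similar, proceed with your planned layout. If the 3% count is lower, retain both controls and add SN-38 treatment in 10% FBS. Chemotherapy has raised growth above normal only if this arm exceeds the untreated 10% arm.
6. Test each inhibitor against solvent on cells with the same pretreatment. Include the untreated 10% cells, so you can see whether it suppresses parental colonies too.

If SN-38 does raise growth above normal, rank the compounds by how much of that excess they remove. If it doesn't, choose among them as inhibitors of colony growth in SN-38 survivors, and drop the claim that they block an induced ability.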